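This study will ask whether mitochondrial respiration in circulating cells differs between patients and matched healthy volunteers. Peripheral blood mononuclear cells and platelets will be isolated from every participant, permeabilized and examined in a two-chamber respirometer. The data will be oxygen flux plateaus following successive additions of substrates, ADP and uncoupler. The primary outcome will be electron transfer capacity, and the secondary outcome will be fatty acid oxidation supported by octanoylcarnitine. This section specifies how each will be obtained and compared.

The two outcomes will come from separate chambers, and no sample will receive octanoylcarnitine after uncoupling. In these cell types, a 0.5 mM addition at that stage may depress oxygen flux. Defining capacity conventionally, as the rate once all substrates are present, could therefore bias the primary outcome downward. The magnitude and frequency of the decrease have not been determined, so no correction factor is available, whereas omission is inexpensive. The rule will apply equally to patients and volunteers.

Chamber A will receive 5 mM pyruvate, 2 mM malate, 1 mM ADP and 10 µM cytochrome c. The operator will titrate CCCP to the highest flux and then inject 10 mM glutamate and 10 mM succinate. The ensuing plateau will be the primary outcome.

Chamber B will run at the same time on the same preparation, without uncoupler. It will receive, in order, 1 mM ADP, 0.1 mM malate, 0.5 mM octanoylcarnitine and 10 µM cytochrome c. Flux will be allowed to stabilize after malate and again after cytochrome c. The secondary outcome will be calculated as follows.

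Fatty acid oxidation = flux after cytochrome c − flux after 0.1 mM malate.

All readings will be corrected for instrumental background and normalized to cell count. Tables will describe the primary outcome as electron transfer capacity on pyruvate, malate, glutamate and succinate, because a broader mixture containing glycerophosphate and early octanoylcarnitine supports faster respiration in platelets.

Before group identities are revealed, the analyst will check each injection log. Should octanoylcarnitine have been added at the end of a chamber A run by mistake, the deviation will be recorded and the preceding succinate plateau used. Each participant will contribute one value per outcome and cell type. Differences between patients and their matched volunteers will then be estimated with 95% confidence intervals, separately for mononuclear cells and platelets.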